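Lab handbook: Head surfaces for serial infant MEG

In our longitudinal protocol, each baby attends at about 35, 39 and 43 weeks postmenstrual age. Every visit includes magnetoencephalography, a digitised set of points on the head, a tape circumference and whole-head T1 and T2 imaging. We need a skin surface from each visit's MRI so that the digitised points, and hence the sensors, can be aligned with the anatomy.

The skin edge in MRI arises where tissue signal gives way to dark air. In newborns this transition can be weaker on T2, which may explain why adding T2 to Betsurf can roughly double its scalp error.

1. Discard visits with a truncated, blurred or swollen outline, which cannot anchor the points.
2. Use T1 alone at every visit, because the penalty persists through term age.
3. Score each candidate threshold as w0 × w1 × (m0 − m1)², using the voxel proportions w and mean intensities m of the two groups it creates. Keep the highest, which best separates bright from dark.
4. Fill axially, coronally and sagittally to remove cavities, then extract a boundary one voxel thick.
5. Run T1-only Betsurf for comparison. Expect similar means but larger isolated misses, which could skew alignment.
6. Verify this on about a dozen traced scans spanning the visits, since it is not established across scanners. Calculate two-way nearest-boundary distances, and let the 95th percentile and maximum decide between similar means.
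7. Compare circumferences with the tape to detect systematic bias.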